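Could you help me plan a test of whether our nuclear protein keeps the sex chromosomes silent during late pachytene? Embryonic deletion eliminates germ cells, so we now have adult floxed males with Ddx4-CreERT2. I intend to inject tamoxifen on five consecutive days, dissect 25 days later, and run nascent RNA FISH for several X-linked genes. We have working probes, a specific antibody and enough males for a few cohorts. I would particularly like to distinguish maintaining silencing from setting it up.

Settle the dissection date first. Your protein could vanish from spermatocytes within days, with no division needed. If those cells die and deficient precursors arrest, day 25 will offer mainly undeleted cells, whose silent X chromosomes would wrongly suggest that the protein is dispensable.

1. Run a pilot at 0, 2, 4, 6 and 8 days after injection five, with tamoxifen-treated controls. Favor days 0 to 4, since the embryonic phenotype warns of a brief window.

2. Stage cross-sections with peanut agglutinin, and count mid-to-late pachytene cells per tubule using SYCP3 and H1t. Add TUNEL to see where death occurs. Spreads cannot supply these counts.

3. Co-stain with your antibody, scoring zygotene and pachytene separately. A whole-testis blot cannot distinguish lost protein from lost cells.

4. Calculate usable yield as target cells per tubule multiplied by the fraction that is negative. Schedule FISH for the earliest day with mostly negative targets and near-control counts. This is the decisive choice, because waiting for the last positive cells to fade can sacrifice the population.

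5. Look for selection. If pachytene counts and their negative fraction both drop while zygotene cells remain negative, suspect death or an upstream block, although this pattern does not prove arrest.

6. Confirm depletion in every FISH animal, since efficiency varies. Where possible, combine FISH with antibody staining so that you score known negative cells.

7. Trace the timing backward. Pachytene takes about a week, so late pachytene cells on day 2 had left zygotene before dosing finished. If day 0 zygotene cells still have the protein and normal RPA2 foci, a defect probably arose within pachytene. To attribute it to maintenance, also confirm that silencing is intact on day 0.

Budget provisionally for day 2, but that estimate rests on few animals and one gene and driver. Lengthen the pilot if your cells persist while depletion continues to improve.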